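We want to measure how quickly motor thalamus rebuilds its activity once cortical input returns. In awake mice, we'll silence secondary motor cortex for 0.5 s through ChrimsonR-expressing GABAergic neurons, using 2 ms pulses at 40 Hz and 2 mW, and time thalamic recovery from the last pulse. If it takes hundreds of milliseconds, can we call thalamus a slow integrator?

Your clock starts when a stimulus stops, on the assumption that its target is released at once. Yet a circuit held down by its inhibitory cells can stay down far longer than channel and synaptic decay would imply, for reasons still unclear.

Thalamus might simply be following a cortex that has not resumed firing. You would overestimate its recovery time and locate the slowness in the wrong structure.

In cortex, this ChrimsonR method can silence fully at roughly 10 Hz, and faster trains can leave inhibition after the light. The duration in your preparation has to be measured. Record cortex alongside thalamus, test 5, 10, 20 and 40 Hz, and use the lowest rate that almost eliminates cortical firing. Then measure the thalamic lag from the recorded return of cortical activity.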